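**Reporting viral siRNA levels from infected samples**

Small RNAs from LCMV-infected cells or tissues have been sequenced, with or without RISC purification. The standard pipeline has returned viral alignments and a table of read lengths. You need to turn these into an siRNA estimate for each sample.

**Problem.** Viral 5′-end fragments peaking at 20 nt can inflate 21–23-nt counts. They copurify with RISC yet seem largely Dicer-independent.

**Diagnosis.** Remap locally, allowing up to three soft-clipped bases and including them in length. Flag reads beginning at segment termini with a non-templated G, recorded as a trailing C in reverse-strand alignments.

**Fix.** Count flagged and unflagged 21–23-nt reads separately, per million host miRNA reads. Use the unflagged value, but report both, since flagging may catch true siRNAs. Never mask whole termini, where probable Dicer products also accumulate.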